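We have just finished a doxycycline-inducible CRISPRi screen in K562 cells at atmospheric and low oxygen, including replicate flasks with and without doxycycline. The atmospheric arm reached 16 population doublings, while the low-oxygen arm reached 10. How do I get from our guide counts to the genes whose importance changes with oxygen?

Depletion can scale nonlinearly, so dividing by doublings risks false hits. Plot atmospheric against low-oxygen log2 fold changes. Unless the trend is straight with slope 1.6, estimate each guide's doublings as n = m + log2((x + 0.5)/b), using culture doublings (m) and induced (x) and mean uninduced (b) counts per million. Align all induced samples together by cyclic LOESS, yielding n*. Rebuild counts as b × 2^(n* − m), restore read totals and round. Then test DESeq2 interactions, coding induction as yes/no if the slope now approaches one. Verify hits individually, because this correction is unbenchmarked.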